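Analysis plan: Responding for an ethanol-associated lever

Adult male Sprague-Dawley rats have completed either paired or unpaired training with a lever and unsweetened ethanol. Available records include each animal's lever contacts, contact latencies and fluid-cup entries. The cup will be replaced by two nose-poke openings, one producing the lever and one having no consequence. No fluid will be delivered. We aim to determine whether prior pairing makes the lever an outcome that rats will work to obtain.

We will test on four consecutive days, because ethanol-cue reinforcement may be missed initially and appear only in some subsequent sessions, possibly only among lever-directed rats (sign-trackers). A group-by-opening-by-session model will compare active-minus-inactive responding between paired and unpaired rats, and between sign-trackers and other paired rats, using prespecified, corrected contrasts.

Brief habituation will not replace repetition, since it cannot ensure first-day detection and masking by exploration is unproven. We will check the timing locally, as evidence for delay comes from one laboratory, whereas others commonly report single-session food-cue effects without mentioning habituation.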